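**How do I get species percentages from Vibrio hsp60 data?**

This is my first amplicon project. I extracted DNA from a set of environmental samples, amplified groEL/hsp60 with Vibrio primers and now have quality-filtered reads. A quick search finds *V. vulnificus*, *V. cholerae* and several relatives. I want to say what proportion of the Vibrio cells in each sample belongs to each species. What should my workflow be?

**Best answer**

Simply turning read counts into percentages will probably overstate *V. vulnificus* and *V. cholerae*. Either can supply a fifth to a quarter of the reads while making up only about a tenth of the cells. The gap narrows in samples dominated by efficient amplifiers, and some other vibrios are undercounted severalfold.

These two species keep an hsp60 copy on each chromosome, which is one possible cause. Primer affinity is another. Copy number alone cannot explain the differences among species, so cutting their counts in half is no substitute for calibration.

1. Make a database of hsp60 sequences from genomes, restricted to your amplified region. Include and label both copies.
2. Drop non-Vibrio reads, even if they are the majority. A 90% identity requirement is a reasonable first setting, whereas 80–85% can let *Photobacterium* through.
3. Assign the survivors and total both copies per species.
4. Mix counted cells of your main species, once evenly and also in uneven ratios. Treat these exactly like samples, starting before extraction. **This is the step that connects reads to cells.**
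5. Calculate each species' efficiency from the even mix as e = read share / cell share.
6. Estimate cell shares as p_i = (r_i/e_i) / Σ(r_j/e_j), where r is the sample read share and the sum covers all species. For species absent from your mix, try several efficiencies and give the resulting range.
7. Apply the correction to the uneven mixes. It should recover their composition, and any discrepancy indicates how far to trust it. Extra depth or replicates will not provide this check.
8. Quantify total Vibrio by qPCR, as samples with few vibrios yield little usable sequence.

If you cannot make the mixtures, publish read percentages and say explicitly that those two species are probably overestimated. Treat the sizes above as provisional. They rest on one primer pair and have not been confirmed in natural communities, and other primers, strains, cycling conditions or companion species could shift or flip the bias.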